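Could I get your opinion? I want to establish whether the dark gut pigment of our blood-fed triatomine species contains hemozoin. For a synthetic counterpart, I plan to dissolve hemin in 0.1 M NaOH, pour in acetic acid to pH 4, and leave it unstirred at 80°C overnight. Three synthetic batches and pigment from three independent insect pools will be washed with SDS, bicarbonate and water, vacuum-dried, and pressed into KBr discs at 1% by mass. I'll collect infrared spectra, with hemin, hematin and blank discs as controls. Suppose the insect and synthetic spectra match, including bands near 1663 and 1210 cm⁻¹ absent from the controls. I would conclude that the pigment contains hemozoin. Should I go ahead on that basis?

The comparison depends on the reference being β-haematin, the synthetic equivalent of hemozoin, so I will start there. Pouring acid into alkaline hemin initially precipitates amorphous material, which could be a poor standard if collected immediately. However, a night at 80°C in acetate at pH 4 favours conversion to β-haematin, and stirring is not essential. The SDS and bicarbonate washes remove much of the unconverted haem, and a failed synthesis would show itself through missing bands.

Could something else in the gut mimic those bands? Residual protein absorbs near 1650 cm⁻¹, so the 1663 band alone would leave me uneasy. Protein would not readily reproduce both that band and the one at 1210 cm⁻¹ within a matching overall spectrum, though. The pair reflects the iron-bound propionate groups that link haem molecules in hemozoin. Acetate left in the standard could not explain the same features in insect material that never met acetic acid.

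I also wonder whether preparation could create hemozoin from free gut haem. Conversion is favoured by acidic conditions, whereas these washes tend to dissolve and remove free haem, and the insect pigment never undergoes the hot acid step. Moisture or pressing artefacts from KBr should appear in the blank, hemin or hematin discs as well.

Finally, the claim fits the evidence. Washing selects an insoluble fraction, so the result would not show that all the pigment is hemozoin, but you only propose that it contains some. Diffraction would add information about crystal packing without being necessary for that conclusion.

I would go ahead as planned. With matching spectra across the three pools and three batches, I am confident that the risk of misidentification is low.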